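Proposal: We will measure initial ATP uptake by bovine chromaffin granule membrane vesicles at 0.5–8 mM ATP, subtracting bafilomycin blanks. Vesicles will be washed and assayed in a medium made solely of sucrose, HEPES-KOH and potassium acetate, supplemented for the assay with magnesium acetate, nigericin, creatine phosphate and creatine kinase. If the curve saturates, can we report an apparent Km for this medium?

Review: The obvious worry is that the pump will exhaust the lowest ATP concentrations, but your regeneration system covers that.

Less obviously, substrate varies against a fixed background, and an abundant medium can act on what it surrounds. Nitrogen used only to apply pressure, for instance, can lastingly alter a porous crystal. With these vesicles the usual offender is chloride. Its optimum increases with ATP, and an excess shuts down uptake while sparing most of the potential, so an ATP series normally calls for retuning it.

That distortion requires chloride, and your medium has none. Uptake remains substantial in acetate with nigericin, and acetate is tolerated even at 100 mM. You also add no sulfate, phosphate or phosphoenolpyruvate, which would inhibit. Fit the blank-subtracted rates as planned, and report the apparent Km for this medium.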